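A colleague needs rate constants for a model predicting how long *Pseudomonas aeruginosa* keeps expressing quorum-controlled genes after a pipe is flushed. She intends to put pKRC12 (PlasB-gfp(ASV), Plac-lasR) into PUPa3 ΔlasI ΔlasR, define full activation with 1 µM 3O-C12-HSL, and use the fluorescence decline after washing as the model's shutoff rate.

Switch to a ΔlasI host that retains chromosomal lasR. The plasmid supplies no detectable receptor activity in PUPa3, so her design would leave nothing to fit. Findings differ among laboratories, so any receptor-deleted host needs its own complementation test.

She should define full activation from a confirmed plateau, piloting about 1 nM to at least 10 µM, and measure recovery after low and high doses. Fading takes hours, with the contributions of GFP stability, continued transcription and growth dilution unresolved. She should enter that decline in the model as reporter recovery, separate from transcriptional shutoff.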